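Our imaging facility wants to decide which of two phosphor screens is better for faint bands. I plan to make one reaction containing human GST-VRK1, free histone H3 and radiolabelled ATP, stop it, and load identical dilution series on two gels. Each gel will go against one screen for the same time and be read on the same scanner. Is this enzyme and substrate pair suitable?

Yes, it is. The pair causes trouble when someone takes the band as evidence that VRK1 itself phosphorylates free H3. In radiolabelling assays, that band becomes undetectable once GST is removed, even though labelling of the established substrate BAF is unaffected. A substrate claim would call for enzyme with and without GST, tested on both proteins.

You, however, are dividing a single reaction between two detectors. Both receive the same radioactive protein, and how the phosphate got there has no bearing on which screen detects it better. Cleaving the tag would only cost you the band that you need.

Erase both screens beforehand, dry the gels in the same way and expose them over the same period. Keep the scanner settings and the delay before scanning alike. For each dilution, compare the background-subtracted signal with the background noise, and note the faintest band that each screen resolves. Go ahead with the fusion, and choose the screen that shows the weak bands more clearly.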